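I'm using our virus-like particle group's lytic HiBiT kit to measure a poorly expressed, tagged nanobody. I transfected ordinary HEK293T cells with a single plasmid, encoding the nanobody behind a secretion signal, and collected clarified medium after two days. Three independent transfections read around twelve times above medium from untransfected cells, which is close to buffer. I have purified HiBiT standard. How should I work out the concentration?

Your cells received only a plasmid for a secreted nanobody, so they are making neither Gag-Pol nor VSV-G. That settles the choice of blank. When a sample contains MMLV/VSV-G particles, the particles can give lytic signal without a tag, and weak readings have to be compared with matched untagged particles. Your samples contain no such particles. Untransfected conditioned medium is a suitable blank, and you can use the ordinary calculation.

1. Use blank medium from cells grown for the same time in the same medium, clarified in the same way. This keeps serum and cell-derived material comparable.
2. Dilute the purified standard into that conditioned medium, covering the range of your samples. Medium can affect light output, so standards and samples should share it.
3. Prepare each of your three harvests undiluted and at a couple of dilutions, using conditioned medium as the diluent. Twofold and fourfold are sensible for your modest signal.
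4. Put samples, standards and several blank wells on one plate. Add the lytic reagent containing LgBiT and substrate, mix, and give every well the same incubation before reading.
5. Subtract the mean conditioned-medium reading from samples and standards. Count a sample as detected if what remains exceeds three standard deviations of the blanks. At twelve times a steady blank, yours should pass comfortably.
6. Fit the linear part of the standard curve, interpolate each sample that falls within it, and multiply by its dilution factor. Check that the dilutions give similar answers.
7. Average the valid estimates within each harvest, then report the mean and spread across the three transfections.

The result is the concentration of tagged nanobody in the medium, expressed against your HiBiT standard. Multiply it by the harvest volume if you also want the total yield.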